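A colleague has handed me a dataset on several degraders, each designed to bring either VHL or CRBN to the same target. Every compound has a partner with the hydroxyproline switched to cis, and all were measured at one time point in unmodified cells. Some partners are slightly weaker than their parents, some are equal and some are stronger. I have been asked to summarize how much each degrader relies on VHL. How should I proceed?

Mark VHL reliance as undetermined for now. Each cis partner retains a route through CRBN and may also enter or accumulate in cells more readily. It can therefore equal or outperform a parent that gets considerable help from VHL.

1. Put most of your effort into retesting the parents in matched wild-type and VHL-knockout cells, preferably with more than one clone. Collect dose responses over time, and tabulate how far potency and maximal rate fall. If both hold steady, VHL provides no detectable benefit there.

2. Include the partners on the knockout plates. With only CRBN available, any lead they have over their parents is independent of VHL.

3. Determine CRBN tracer displacement IC50s in living and lysed cells, and divide the first by the second. When a pair binds equally in lysate, the member with the smaller quotient probably has greater intracellular availability. Sample earlier and later than your colleague's endpoint, because differences can develop over hours.

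There is little evidence on how general this exposure effect is, so check every pair instead of applying a common correction.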